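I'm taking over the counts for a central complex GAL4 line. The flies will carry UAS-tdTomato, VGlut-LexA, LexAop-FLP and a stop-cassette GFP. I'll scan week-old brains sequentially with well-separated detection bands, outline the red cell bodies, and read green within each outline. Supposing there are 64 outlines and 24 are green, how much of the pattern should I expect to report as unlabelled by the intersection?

Bleed-through comes to mind first, but sequential scans with separated bands deal with it. Then there's the step of taking one label's count from another's, which goes wrong whenever the subtracted group has members outside the starting group. Flip-outs can apparently label many such cells, cause unknown, so subtracting between genotypes can leave too small a remainder.

Could an outsider get into my 24? It would have to be counted without being red. Both labels are in one brain, and I only read green inside red outlines, so each of the 24 is necessarily one of the 64.

I'll subtract as planned in each animal. On these figures, the intersection labels 37.5% of the red pattern and leaves 40 neurons unlabelled.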